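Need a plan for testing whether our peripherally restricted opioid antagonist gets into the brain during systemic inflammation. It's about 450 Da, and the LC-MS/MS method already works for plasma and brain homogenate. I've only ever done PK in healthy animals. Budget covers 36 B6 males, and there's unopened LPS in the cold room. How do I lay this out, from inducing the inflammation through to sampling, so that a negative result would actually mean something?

Use repeated LPS and show, in the same animals, that the barrier opened while drug was circulating. In B6 mice, a single dose large enough to cause leak can also kill.

1. Give 2 mg/kg i.p. one hour after lights-off, under red light, on two consecutive days. Morning dosing gives little cortical leak. Results vary between labs and LPS lots, so first spend six mice, three each on saline and LPS, confirming tolerability and raised marker uptake. Provide warmth, fluids and wet mash, with predefined humane endpoints.
2. Randomize the other 30 to saline or LPS at three sampling times, with five per group. Give drug 24 hours after the second injection, subcutaneously or i.v., and sample around 15, 60 and 180 minutes, adjusted to its half-life.
3. Inject carbon-13 sucrose i.v., about 10 mg/kg, 15 minutes before collection as your leak marker. Sodium fluorescein is a cheaper alternative that suits this regimen.
4. Collect cardiac blood, perfuse with cold saline, and freeze the brain. Residual plasma alone can give a brain/plasma ratio of 0.01 to 0.02 without perfusion.
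5. Compare brain/plasma AUC ratios, because LPS alters clearance. Measure plasma and brain binding, and confirm that your quantification limit corresponds to an unbound brain concentration below the receptor Ki.

A negative is convincing if marker uptake rose, plasma exposure was therapeutically relevant, and the confidence interval excludes a prespecified increase, such as twofold. If uptake does rise, compare unbound brain concentration with Ki to judge whether it matters.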